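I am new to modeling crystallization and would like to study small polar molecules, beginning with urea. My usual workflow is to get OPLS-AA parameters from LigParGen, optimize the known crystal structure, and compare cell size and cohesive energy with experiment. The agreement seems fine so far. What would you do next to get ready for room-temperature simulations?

Find out whether the crystal survives dynamics. LigParGen's molecule-specific charges make it a distinct model from tabulated OPLS-AA, and their strength seems to drive urea into a compact, immobile, disordered state. Both your comparisons can miss this. Run each model for 10 ns or more at room temperature and atmospheric pressure, using a periodic block five cells wide with separately adjusting edges. Inspect the packing, and take forward to solution tests only a model that retains it. Evidence beyond urea is lacking, so test each new compound without presuming failure.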